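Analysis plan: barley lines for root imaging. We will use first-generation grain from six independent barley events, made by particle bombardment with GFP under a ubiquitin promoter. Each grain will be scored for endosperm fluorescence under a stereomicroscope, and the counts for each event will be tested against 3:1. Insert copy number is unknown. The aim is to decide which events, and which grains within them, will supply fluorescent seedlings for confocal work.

The deciding measure will be the fraction of endosperm-positive grains that give fluorescent seedlings. In bombarded emmer wheat with mostly multicopy inserts, such grains can give dark seedlings, occasionally across a whole event. We treat this as a risk in barley and will measure it, borrowing no correction factor. A 3:1 fit will be reported only as consistent with one locus expressing in endosperm, since it cannot establish expression in roots.

All six events will be retained until tested. From each, we will germinate about 30 positive grains and some negative ones beside wild-type barley. After about a week, we will score the seedlings, including their roots, under identical settings.

For the positive grains, we will divide fluorescent seedlings by seedlings scored. Events will be reported separately, because pooling could conceal one that fails entirely. Thirty fluorescent seedlings out of 30 would put the failure rate below about 10% at 95% confidence.

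Events with complete agreement will be sorted on endosperm with spot checks. Those with a few dark seedlings will be selected seedling by seedling, and those with mostly dark seedlings will be dropped.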